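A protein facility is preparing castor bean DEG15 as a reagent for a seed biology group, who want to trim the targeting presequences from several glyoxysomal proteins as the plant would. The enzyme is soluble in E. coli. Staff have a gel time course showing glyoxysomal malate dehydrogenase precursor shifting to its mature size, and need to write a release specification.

The customary specification would be the fraction of this precursor converted per hour, but that number cannot certify PTS2 processing. The mature band is a sum: product from specific processing, plus product from general proteolysis by DEG15, plus product from any other proteases. The last two terms can account for the whole band, because this junction is exceptionally easy to cut. Subtracting an inactive-mutant control removes only the third.

The specification therefore needs substrates for which the second term is negligible, namely thiolase and glyoxysomal citrate synthase precursors. Incubate 10 µL of each labelled precursor with 10 µL of newly purified enzyme at 30°C, for three hours and overnight, in either 2 mM calcium plus calmodulin or 2.5 mM EDTA/EGTA. Release a lot only when both yield distinct mature-length bands that buffer and inactive enzyme do not produce.

Warn the customers that bacterial material may never qualify, even with those additives. The reasoning rests on limited work with other DEG15 preparations, so validate the castor assay, ideally against dimer isolated from plants.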